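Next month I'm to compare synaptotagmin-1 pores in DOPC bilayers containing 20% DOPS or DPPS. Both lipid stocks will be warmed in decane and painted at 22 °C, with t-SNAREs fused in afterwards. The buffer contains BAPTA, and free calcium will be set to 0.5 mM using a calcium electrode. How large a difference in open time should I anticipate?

The chelator might seem to make the calcium dose uncertain, but the electrode measures what is free.

I'm less sure of a dose that relies on heat to get something dissolved. Material coaxed into a poor solvent can come out again on cooling, before it reaches its destination.

Warming won't reliably keep DPPS in decane. I'd get broken membranes or an unknown DPPS content, and couldn't attribute any difference to packing. Replacing it with DOPS would leave nothing to compare.

I'll therefore start both compositions in water, at 30 mM. Each 5 µL portion gets 1 µL of t-SNARE liposomes and an hour of vacuum drying over the aperture. I'll fill the cup, press buffer through to open the hole, fill the cis chamber, and only then brush on plain decane. Prepared like that, DOPS membranes should show openings over a hundredfold longer with calcium, and DPPS membranes no detectable change.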